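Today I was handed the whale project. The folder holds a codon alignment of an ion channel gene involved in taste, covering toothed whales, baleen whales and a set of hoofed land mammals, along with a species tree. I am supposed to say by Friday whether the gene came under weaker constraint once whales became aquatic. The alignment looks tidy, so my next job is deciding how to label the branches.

Lineages can share an ancestor and an ocean without sharing selection. If I give all whales one K in RELAX, toothed whales could pull it significantly above 1, implying intensification, while baleen whales are relaxed, or the reverse. So I will follow the pooled run with one per group, including internal branches. Both get the same explicit land-mammal reference, with the other whales unlabelled, and I will correct for multiple tests. If the estimates fall on opposite sides of 1, I will report both and make no whale-wide claim. Nonsignificance will leave that group's question open.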